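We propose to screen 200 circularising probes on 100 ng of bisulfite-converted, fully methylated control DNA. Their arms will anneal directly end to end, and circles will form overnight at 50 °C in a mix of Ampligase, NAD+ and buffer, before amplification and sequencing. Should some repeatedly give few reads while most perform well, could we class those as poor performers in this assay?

**Review:** Judging probes under one condition raises the possibility that a step is overdriven, favouring side products. In Stoffel/Ampligase gap filling, higher dNTP can reduce inserts. Results there are mixed, so users should ignore Km, test 5–50 nM for 16 hours near 50 °C, and compare insert fraction and coverage, expecting perhaps half an unbalanced panel to work.

That problem requires a polymerase extending the probe during capture. These arms abut, and the mix contains neither polymerase nor dNTPs, so there is no synthesis to overdrive. The proposed reading is sound. Run the screen as written and replace the consistently weak probes.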